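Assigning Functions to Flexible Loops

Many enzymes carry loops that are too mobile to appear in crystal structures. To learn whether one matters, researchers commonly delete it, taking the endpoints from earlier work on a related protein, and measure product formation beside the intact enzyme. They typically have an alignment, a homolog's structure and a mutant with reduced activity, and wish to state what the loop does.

Such a defect may come from one substrate-contacting hinge residue removed with the loop. Neither normal binding nor activity on easier substrates excludes this. Identify contacts near both endpoints in a substrate-bound structure, then prepare three variants: an interior deletion retaining those contacts, the borrowed deletion with only the suspect residue restored, and an alanine substitution of that residue alone. Compare the enzyme amounts needed for equal conversion. When only the substitution is impaired among these three, the hinge is responsible. When hinge-sparing deletions impair a folded enzyme, the loop's body probably contributes to that activity.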